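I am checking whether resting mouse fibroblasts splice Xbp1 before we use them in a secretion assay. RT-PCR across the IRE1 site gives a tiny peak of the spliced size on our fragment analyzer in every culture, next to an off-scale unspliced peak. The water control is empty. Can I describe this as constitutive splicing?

Not yet. With plant bZIP60, PCR makes a small spliced-size peak from unspliced template, probably at the double hairpin. This is untested for Xbp1, and water cannot test it. Amplify genomic DNA alongside your cDNA at matched unspliced input, using primers that give the same amplicon from both. Subtract its spliced-position signal, and claim splicing only if the cultures clearly exceed the background's scatter. Since your unspliced peak saturates, a percentage would be inflated. Report background-corrected copies per microgram from a spliced RNA standard curve instead.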